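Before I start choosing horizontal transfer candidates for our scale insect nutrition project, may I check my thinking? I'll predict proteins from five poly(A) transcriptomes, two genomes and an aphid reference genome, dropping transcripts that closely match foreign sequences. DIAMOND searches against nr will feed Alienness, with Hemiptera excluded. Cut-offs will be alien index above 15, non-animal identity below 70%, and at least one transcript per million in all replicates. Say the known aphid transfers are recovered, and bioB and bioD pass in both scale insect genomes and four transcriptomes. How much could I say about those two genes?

Let's start with what the alien index measures: how much better a protein matches non-animal sequences than animal ones, once Hemiptera are set aside. It doesn't tell us which chromosome encodes it. Scale insects carry bacterial symbionts, some of which make biotin, so we should ask what we would see if neither gene had been transferred.

Symbiont DNA could enter both assemblies, and AT-rich bacterial RNA can survive poly(A) selection. But we would then expect patchy expression, often close matches to known bacteria, and many bacterial housekeeping genes alongside our two. To mimic this result, the source would have to be divergent enough to pass the identity filters, appear in both genomes, and supply both transcripts in every replicate of four transcriptomes. A shared, divergent symbiont could do that, but it is the less likely explanation unless our list is also full of bacterial ribosomal proteins and chaperones. Recovering the aphid transfers shows that we can find real cases, although it doesn't measure false positives.

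We could also overread the function. BioD makes dethiobiotin and BioB converts it to biotin, so we have the last two steps of the pathway. They still need a precursor, and transcription alone doesn't demonstrate enzyme activity.

So the plan is sound for choosing candidates, and we can call bioB and bioD strong, expressed candidates for horizontal transfer, with a plausible role in biotin supply. I'd put them high on the list. To establish integration, we would look for insect genes on the same scaffolds, reads spanning the junctions, host-like coverage and any spliced introns. Gene trees would then address the donors and whether each gene was acquired once in a common ancestor. Failure to pass in the fifth transcriptome would not demonstrate gene loss.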